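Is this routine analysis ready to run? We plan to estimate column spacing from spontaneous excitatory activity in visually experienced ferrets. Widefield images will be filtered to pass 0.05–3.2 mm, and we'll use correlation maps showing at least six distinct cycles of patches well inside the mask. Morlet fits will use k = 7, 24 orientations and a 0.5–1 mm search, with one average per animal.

The thing to ask of any search for a best period is whether the data contain a period at all, since it will return one either way. When a cortical map is just a broad plateau, wavelets can still deliver a realistic spacing, probably because the mask's outline is the strongest feature available.

That depends on the interior offering little to fit. Your maps will contain six or more evident cycles away from the edge, and your filter is too broad to have created them. The wavelets will have real repeats to lock on to, and your range brackets the roughly 0.8 mm expected in ferrets.

Go ahead as written. Fit maps from a grid of seeds, average the best local wavelengths within each animal, and report those averages as column spacing.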